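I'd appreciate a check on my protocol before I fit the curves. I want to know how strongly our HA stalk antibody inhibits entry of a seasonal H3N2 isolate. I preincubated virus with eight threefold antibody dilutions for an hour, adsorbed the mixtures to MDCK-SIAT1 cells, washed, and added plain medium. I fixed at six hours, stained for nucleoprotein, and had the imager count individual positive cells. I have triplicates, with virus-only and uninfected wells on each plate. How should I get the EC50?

Your protocol suits your question, and you can fit the data as they are. Washing away a stalk antibody can understate its potency when the readout is multicellular foci, because those require spread and the antibody may do much of its work during that stage. You fixed at six hours and counted individual cells, so you are measuring the first round of infection. Spread contributes essentially nothing to that count, and preincubation followed by a wash is appropriate.

1. Inspect the images for intact monolayers. Set one nucleoprotein intensity threshold using the uninfected wells, and apply it across the plate.

2. Confirm that the virus-only wells contain plenty of distinct positive cells and are well short of saturation. If nearly every cell is infected, the count will respond poorly to partial inhibition.

3. Subtract the mean count in uninfected wells from all other counts, using the same imaged area for every well.

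4. Calculate percent inhibition as 100 × (1 − treated count / mean virus-only count), taking the controls from the same plate.

5. Fit a four-parameter logistic curve to inhibition against log antibody concentration. Express concentrations as they were in the virus and antibody mixture, and read the EC50 from the fit.

6. Check that your dilutions bracket the midpoint and define both plateaus. If they do not, shift the range and repeat the titration instead of extrapolating.

7. Repeat on separate days, and report the geometric mean EC50 with a confidence interval calculated from the independent runs.

Describe the result as an EC50 for entry inhibition in a single-cycle assay, and state the preincubation, wash and fixation times. Keep the preincubation in future runs, since the antibody has to be there before the virus enters for this readout to register its effect.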